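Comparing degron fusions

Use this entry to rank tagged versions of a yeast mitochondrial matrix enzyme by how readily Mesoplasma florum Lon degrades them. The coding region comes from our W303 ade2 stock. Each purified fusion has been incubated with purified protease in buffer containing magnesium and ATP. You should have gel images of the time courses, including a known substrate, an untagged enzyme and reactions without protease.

We normally read a persistent band as poor degradation, which misleads in living ade2 yeast because mitochondrial mf-Lon shows little activity until adenine is depleted. These reactions contain only purified components, so the normal reading holds.

1. Confirm that the known substrate disappears, to establish protease activity.
2. Divide each band's intensity by its starting intensity, to allow for unequal inputs.
3. Check the untagged and protease-free reactions, to exclude tag-independent loss and spontaneous breakdown.
4. Rank the fusions by initial rate of loss, because late samples can conceal differences.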